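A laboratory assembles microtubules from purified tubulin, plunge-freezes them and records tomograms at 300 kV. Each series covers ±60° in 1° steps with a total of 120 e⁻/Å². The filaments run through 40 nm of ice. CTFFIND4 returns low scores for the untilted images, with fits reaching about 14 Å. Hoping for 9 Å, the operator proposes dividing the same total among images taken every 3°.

**Question 1. When would stronger exposures be unlikely to extend a CTF fit?**

They tend to disappoint on cellular lamellae. Across roughly 1–9 e⁻/Å², untilted lamella images gain confidence score but little fitted resolution. That resolution follows local thickness, plausibly because the spread of defocus blurs the outer rings, so one would try milling thinner.

**Question 2. Does that concern apply to these microtubules?**

It does not, because the ice is only 40 nm deep. Defocus spread first cancels the rings near d = √(λt). For a wavelength of 0.0197 Å and a thickness of 400 Å, this gives 2.8 Å, far beyond the target. Shot noise is the natural explanation for weak rings at 14 Å.

**Question 3. What should the operator do?**

The operator should go ahead. The image count, 120/increment + 1, drops from 121 to 41, raising each exposure from about 1 to 2.9 e⁻/Å². Fitting the new untilted images at similar defocus and ice depth will show how close they come to 9 Å.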